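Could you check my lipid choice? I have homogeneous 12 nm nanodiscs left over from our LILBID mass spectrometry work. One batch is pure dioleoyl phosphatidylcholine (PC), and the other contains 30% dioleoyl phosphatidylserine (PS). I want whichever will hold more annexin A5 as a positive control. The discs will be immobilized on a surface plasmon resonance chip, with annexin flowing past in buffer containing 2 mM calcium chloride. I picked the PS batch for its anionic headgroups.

Go ahead with PS. Expecting anionic lipids to stick better goes wrong when you count lipids remaining on the scaffold after LILBID disruption, where dioleoyl PS and PC come out nearly level. Your chip measures binding to an intact bilayer in buffer, and annexin A5 recognizes PS headgroups through bound calcium.

Immobilize similar amounts of both batches, using PC as the reference surface. Inject an annexin concentration series and subtract the reference response. Finish with an EDTA wash, which should release the annexin and confirm that binding depends on calcium.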